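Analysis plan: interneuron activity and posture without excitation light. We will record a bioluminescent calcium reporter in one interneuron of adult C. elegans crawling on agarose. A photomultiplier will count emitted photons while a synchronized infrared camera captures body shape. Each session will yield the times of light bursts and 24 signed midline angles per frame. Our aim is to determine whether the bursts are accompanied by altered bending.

Undulation and turning will be separate outcomes, because they tend to change oppositely and can cancel in summed bending. Signed averages and phase tests may also overlook this. We will reconstruct each angle vector from the first two principal components of pooled wild-type postures. The reconstruction's summed absolute angles will measure undulation, and those of the remainder will measure turning. Both will be averaged around bursts during forward crawling, initially using two-second windows. Because neural precedent is slight, we will check effects across animals and against time-shifted bursts.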